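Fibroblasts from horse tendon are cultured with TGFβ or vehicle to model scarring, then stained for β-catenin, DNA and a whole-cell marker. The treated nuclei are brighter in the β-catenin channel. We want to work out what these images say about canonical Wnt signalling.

Write nuclear brightness as N = aE + Bn and cytoplasmic brightness as C = a + Bc, where a scales with abundance, E is nuclear enrichment, and Bn and Bc are secondary-only backgrounds.

TGFβ can increase a, including dephosphorylated "active" β-catenin, without activating Wnt transcription. N then rises regardless. Eliminating a gives, for each cell:

**E = (N − Bn) / (C − Bc).**

Compare E with vehicle. Genuine activation, such as APC knockdown, should raise it, whereas flat or falling values indicate accumulation without enrichment. Findings vary between laboratories, so check your tendon cells by measuring AXIN2 expression.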